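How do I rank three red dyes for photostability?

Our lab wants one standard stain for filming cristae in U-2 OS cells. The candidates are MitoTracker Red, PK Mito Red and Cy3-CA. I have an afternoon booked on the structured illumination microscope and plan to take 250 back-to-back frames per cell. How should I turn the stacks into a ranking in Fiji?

A cell's fluorescence includes dye wherever it sits, and some of yours may sit outside mitochondria. With your cells and imaging mode, MitoTracker Red at 0.5 μM appears in the endoplasmic reticulum (ER) within tens of frames. PK Mito Red at that concentration follows later. A dye can thus win on whole-cell brightness while its mitochondria fade about as fast as a rival's.

1. Make a mitochondrial mask for every frame. Try an automatic threshold first, and inspect it for lost dim mitochondria or included bright ER.
2. Measure the mean inside each mask, and plot it next to the whole-cell mean.
3. Report both the frames taken to lose 20% and the fraction left at frame 250, because dyes can separate late.
4. Score off-target signal on its own, locating it with line profiles against an ER marker.
5. Score swelling as the frames until mitochondrial full width at half maximum reaches 125% of its initial value.

Wherever the two intensity curves disagree, let the mitochondrial one set your ranking.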